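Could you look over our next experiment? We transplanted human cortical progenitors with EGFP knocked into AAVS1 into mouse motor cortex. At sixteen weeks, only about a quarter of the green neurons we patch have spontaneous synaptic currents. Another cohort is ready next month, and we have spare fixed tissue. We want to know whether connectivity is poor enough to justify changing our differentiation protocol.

The standard move is to patch more green cells, but that assumes they represent the graft. EGFP can be silenced during neuronal differentiation, even at AAVS1, so you may be missing mature, connected neurons. Support for this is only qualitative, so measure it before changing protocols.

Start with your spare tissue. Mark neurons positive for human nuclear antigen and MAP2 without viewing EGFP. Then find the fraction, f, bright enough to patch in each mouse, using native signal calibrated against live slices. Anti-GFP staining would count cells you never saw at the rig. Add SOX2 and DCX to see whether immature cells are brighter.

Overall, the proportion with input is 0.25f + (1 − f)u, where u is the proportion among invisible neurons. If f were 0.6, that would allow 15% to 55%, before sampling error.

Next month, measure u by patching dark cells with a red dye in the pipette and staining for human and neuronal identity. Meanwhile, label your result as EGFP-positive neurons only. Spontaneous currents cannot tell you whether the input comes from the host.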